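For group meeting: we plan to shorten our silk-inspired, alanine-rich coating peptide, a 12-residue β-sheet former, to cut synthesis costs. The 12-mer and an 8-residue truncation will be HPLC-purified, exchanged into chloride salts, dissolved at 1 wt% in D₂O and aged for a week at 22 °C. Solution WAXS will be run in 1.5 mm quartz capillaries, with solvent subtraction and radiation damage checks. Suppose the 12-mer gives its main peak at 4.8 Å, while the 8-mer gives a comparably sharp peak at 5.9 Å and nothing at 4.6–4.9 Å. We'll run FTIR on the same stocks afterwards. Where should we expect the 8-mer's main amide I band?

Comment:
The tempting interpretation is that losing four residues has cost us the β-sheet, since 4.8 Å is the familiar distance between hydrogen-bonded strands. That would put amide I near 1645 cm⁻¹ for a disordered chain in D₂O. But dissolved coils give broad scattering, and our 5.9 Å peak is as sharp as the 12-mer's, so something in that capillary is well ordered. Crystalline salt is implausible at this concentration, and the subtraction and damage checks make an instrumental origin unlikely.

Could we have packed helices instead? An α-helix has a pitch near 5.4 Å, and alanine does favour it. However, eight residues make barely two turns, and packed alanine helices should give a strong reflection around 7.5 Å or beyond. An ordered polyproline II assembly is harder to exclude from one spacing, but it would be an unusual outcome for the truncation of an established sheet former.

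Sheets themselves offer a simpler source. Methyl side chains let them stack only about 5.3 Å apart, and a few larger residues could widen that to 5.9 Å. The missing strand peak then needs explaining, and there are two reasonable ways. In silk-like lattices, the offset between neighbouring sheets can weaken the 4.7 Å reflection and put the intensity near 4.3–4.4 Å, outside our quoted window. Ribbons can also align during capillary loading, sending that reflection away from the sector we integrate. Either way, the two peptides could show different main peaks while sharing the same backbone hydrogen bonding, which is what amide I senses.

We should therefore expect the 8-mer's main band at about 1620–1625 cm⁻¹, close to the 12-mer's, with a weak partner near 1685 cm⁻¹ if the strands are antiparallel. Chloride exchange should keep trifluoroacetate from confusing that region. We would put the odds at roughly three to one, the chief risk being that much of the shorter peptide stays dissolved and its 1645 cm⁻¹ shoulder outgrows the sheet band.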